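Can a signal be perfectly real and still fool you? Immunologists recognise dendritic cells by a set of surface proteins. In the mouse colon, certain macrophages pass that test too. Collect everything that passes, and you end up attributing macrophage behaviour to dendritic cells.

Botanists recognise root nodules containing symbiotic bacteria by their pink interiors. Give chickpeas the hormone cytokinin, and they can produce pink growths with no symbionts inside. In both fields, a change of setting brings in something new that satisfies the old test.

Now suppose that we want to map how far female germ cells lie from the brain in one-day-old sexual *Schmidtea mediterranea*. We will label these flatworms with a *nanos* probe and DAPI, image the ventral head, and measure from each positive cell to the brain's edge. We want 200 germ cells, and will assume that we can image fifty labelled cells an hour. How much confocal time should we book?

Before you say four hours, notice that we are trusting one badge of identity in a newly formed animal. Whatever else wears it will enter our map. Think of *nanos* as the pink colour, and the hatchling head as the colon, with its own unexpected residents. We would fall short of 200 germ cells and report other cells' positions as theirs.

In fact, about three in five of these labelled cells lack *piwi-1*, a transcript that germ cells share with stem cells. They are probably somatic, and make the female count roughly 2.5 times too large. The male region has no such excess.

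The botanist can look inside for infected cells, but we need a second probe. Don't choose *klf4l*, which finds only about 56% of female germ cells. Add *piwi-1*, and measure only where both signals surround one nucleus in a single section. Plan on imaging 500 *nanos*-positive cells, and book ten hours, plus time for the added channel.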